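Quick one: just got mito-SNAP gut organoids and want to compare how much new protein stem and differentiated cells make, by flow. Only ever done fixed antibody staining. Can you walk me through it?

You block existing SNAP protein, let the cells make more, then label the new protein with a fluorescent substrate. These steps use live cells and need no permeabilisation.

Start with two or three domes per sample, three to four days after passage. Block intact organoids with 10 µM SNAP-Cell Block in culture medium for 30 minutes at 37°C. Wash three times, soak for 30 minutes and change the medium again, since blocker lingering in Matrigel will mask new protein. Return them to culture, trying 4, 8 and 24 hours in your pilot, and choose the shortest interval with a clear signal.

Label with 1 to 3 µM SNAP-Cell 647-SiR for 30 to 60 minutes, wash three times and allow 30 minutes in fresh medium for free dye to escape. Remove the Matrigel with cold medium, then digest in TrypLE with 10 µM Y-27632 for 5 to 10 minutes at 37°C, pipetting gently. Coat tips and tubes with BSA, as organoids stick to plastic. If labelling proves patchy, label after dissociation instead.

Stain surface markers for 20 to 30 minutes on ice, wash, filter at 40 µm and run with DAPI to exclude dead cells. Lgr5-GFP is the easiest stem marker if you have it. Otherwise, in mouse small intestinal organoids, CD44-high, CD24-low cells are enriched for stem and progenitor cells, CD44-negative cells are mostly differentiated, and Paneth cells are CD24-high with high side scatter. The SNAP label is covalent, so you can also use a fixable viability dye, fix in 4% formaldehyde for 15 minutes and run the next day.

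Bring unlabelled cells, single stains, an unblocked sample for total protein, and a sample labelled immediately after blocking for background. Subtract that background from each population's median, then compare new signal as a fraction of total, because mitochondrial content differs between cell types. The result reflects your tagged protein, so use OP-puromycin if you want overall translation.

Fast mitophagy during the warm dye washout can look like low synthesis. This may not matter in organoids, so pilot 0, 30 and 60 minute washouts, each with its own background control, and shorten yours only if either population loses specific signal.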